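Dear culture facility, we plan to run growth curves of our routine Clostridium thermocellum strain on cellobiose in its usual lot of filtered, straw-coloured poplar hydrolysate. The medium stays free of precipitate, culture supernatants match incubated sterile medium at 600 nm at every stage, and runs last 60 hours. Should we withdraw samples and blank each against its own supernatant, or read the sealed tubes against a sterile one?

Most people would worry about biomass particles scattering light, but your medium is filtered and stays clear, and your substrate dissolves.

The tint does resemble a wider difficulty, in which surrounding material registers as the target, much as blue-glowing insect cuticle gets mistaken for the elastic protein resilin. A blank fails when its background differs from the sample's. C. thermocellum can create such a difference by lightening poplar hydrolysate, so that growing cultures read flat or negative. With your strain and lot, however, the supernatants match the sterile medium throughout, and both methods would subtract the same number.

Read the sealed tubes. Incubate the sterile tube with the cultures, zero on it at each time point, and mix before measuring. You can plot those values directly as your growth curves.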